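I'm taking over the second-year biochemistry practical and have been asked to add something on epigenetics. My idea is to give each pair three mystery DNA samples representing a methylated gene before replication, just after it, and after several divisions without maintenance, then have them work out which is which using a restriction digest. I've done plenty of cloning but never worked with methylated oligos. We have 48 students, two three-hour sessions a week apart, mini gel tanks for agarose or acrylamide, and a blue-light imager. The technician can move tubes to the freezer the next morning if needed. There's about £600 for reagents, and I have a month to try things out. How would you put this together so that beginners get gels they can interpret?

I'd use synthetic duplexes and an overnight Eco72I digest. Methylation on one strand only partly protects its CACGTG site, so each sample should give a different pattern.

1. Design a 60 bp duplex with one central Eco72I site, so the products run together as one brighter band. Order each strand purified, with and without 5-methylcytosine at that site's CpG. About 2 nmol of each is ample. Get a quote first, as these are your main expense.

2. Anneal all four combinations at 10 µM in Tris with 50 mM NaCl, cooling slowly from 95°C. Make the two hemimethylated duplexes with 10% excess methylated strand, then mix them equally for the "just replicated" sample.

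3. In session one, students split each mystery sample into two 200 ng (5 pmol) portions in digestion buffer.

4. They add 9 units of Eco72I (1.8 units per pmol) to one, leaving the other uncut. Incubate the 20 µl reactions for 16 hours at 37°C and have the technician freeze them next morning.

5. In session two, each pair runs six lanes and a small ladder on 15% native acrylamide, then stains with SYBR Gold. Cast the gels beforehand to save money and keep students away from unpolymerised acrylamide.

The "before replication" sample stays almost intact, "just replicated" is very roughly half cut, and "several divisions" cuts completely. Have students sketch their predictions in session one, and ask why a mixture of methylated and unmethylated DNA could also look half cut.

Pilot the whole thing with all four duplexes, including freezing, since the partial cutting may vary with sequence, dose and time. Adjust the enzyme until the patterns are distinct, and recalibrate if you substitute PmlI. Some cuts may be nicks, which native gels miss, so if the hemimethylated product is faint, load more or try 20% acrylamide with 8 M urea.

If Eco72I proves awkward, adenine-methylated duplexes with DpnI and MboI are an alternative, but they model bacterial methylation and need careful timing because DpnI slowly cuts hemimethylated DNA. Either way, freeze spare digests for pairs who lose theirs.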